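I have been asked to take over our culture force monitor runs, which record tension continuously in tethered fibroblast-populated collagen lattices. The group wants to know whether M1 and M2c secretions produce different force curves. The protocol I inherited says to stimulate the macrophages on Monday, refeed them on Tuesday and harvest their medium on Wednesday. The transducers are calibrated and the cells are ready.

I could wrongly report matching curves just because Tuesday's refeed threw away the M1 cytokine surge. Yet Tuesday's spent medium contains stimulants that could shift tension themselves.

I'll save it and measure its cytokines alongside Wednesday's, since the evidence on timing is thin. If the surge disappears, I'll copy each subset's Tuesday concentrations with purified recombinant proteins, minus the stimulants. Then comes my essential control: does the copy, with stimulants returned, give the same trace as Tuesday's medium? If so, I'll compare the stimulant-free copies. If not, I'll recheck ingredients and active doses.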